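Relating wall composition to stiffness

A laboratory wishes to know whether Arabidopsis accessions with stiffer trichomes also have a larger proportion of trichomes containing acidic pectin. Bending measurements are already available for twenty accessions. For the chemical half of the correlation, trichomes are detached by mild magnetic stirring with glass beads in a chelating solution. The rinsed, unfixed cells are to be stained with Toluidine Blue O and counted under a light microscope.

Stain these trichomes for about an hour, using 0.01% final dye in closed tubes kept dark at room temperature. The customary five minutes serves for vortexed trichomes but leaves most stirred ones pale, probably because intact cells are less permeable. A correlation built on early counts could thus link stiffness to resistance to damage instead of pectin. Because the hour is approximate, verify in contrasting accessions that longer incubation adds no more stained cells. Then apply one stirring regime and one staining time throughout, and express pink-purple cells as a fraction of all those examined.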